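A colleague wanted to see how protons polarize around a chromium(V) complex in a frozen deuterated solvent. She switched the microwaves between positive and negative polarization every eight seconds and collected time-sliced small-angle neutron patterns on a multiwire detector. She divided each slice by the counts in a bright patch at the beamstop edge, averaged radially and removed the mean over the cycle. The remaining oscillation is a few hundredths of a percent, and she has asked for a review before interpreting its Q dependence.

Undo the division by the bright patch, and subtract the oscillation of a solvent blank recorded with the same microwave cycle, trigger, slices, geometry and beamstop.

Removing the mean eliminates only what stays constant. Multiwire pixels can themselves oscillate in step with the framing, by somewhat under 0.1%, with the phase moving from row to row. In a small patch this looks like changing transmission, and dividing by it contaminates the whole curve. The patch's modulation also travels along the wires and can weaken or erase the low-Q signal.

Reduce the leakage, then collect sample and blank with comparable statistics. On a common scale, compute Z = I − ⟨I⟩ for each, using its own cycle mean. For M slices indexed by k, take C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M). Subtract both blank coefficients at every Q, since the phases need not match.

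The effect is documented for just one detector, so check yours by mapping atan2(S,C) across bright pixels and looking for steps between rows. Omit the subtraction only if the blank's oscillation is demonstrably negligible.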